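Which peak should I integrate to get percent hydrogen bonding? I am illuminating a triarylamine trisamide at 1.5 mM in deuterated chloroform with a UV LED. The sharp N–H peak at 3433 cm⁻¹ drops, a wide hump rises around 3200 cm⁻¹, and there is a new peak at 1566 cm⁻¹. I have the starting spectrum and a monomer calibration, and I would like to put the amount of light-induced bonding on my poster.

Most people would integrate the shrinking peak and call whatever is missing bonded. For your illuminated sample, that gives only a maximum. Your two new features are characteristic of radical cations and the mixed-valence aggregates they appear to form with neutral molecules. Both drain the free N–H peak, so integrating the hump as bonded N–H would also mislead you.

Even slight oxidation matters. A few percent of radicals can shift apparent bonding by something like twenty points, which is why deducting their percentage fails.

Use the 3433 cm⁻¹ area in α = 1 − area/(total concentration × path length × integrated monomer absorptivity). Provided your starting spectrum was taken just before illumination, write "X% bonded initially, at most Y% after light, with R% radicals", getting R from EPR against TEMPO. That leaves open the possibility of no increase.

To claim one, you need growth near 3290 and 1655 cm⁻¹ beyond an equally aged dark sample at the same temperature, plus structural support such as scattering. The assignments come from few compounds, so check that your 1566 cm⁻¹ peak follows the radical signal.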